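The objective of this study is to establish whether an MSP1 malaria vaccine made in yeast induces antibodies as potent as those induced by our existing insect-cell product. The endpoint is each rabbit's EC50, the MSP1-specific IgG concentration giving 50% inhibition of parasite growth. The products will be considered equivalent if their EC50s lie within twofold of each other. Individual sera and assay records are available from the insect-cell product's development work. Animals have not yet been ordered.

Potency values arise from particular batches of rabbits, and batches can differ two- to threefold after identical vaccination, even when normalized to specific IgG. Retesting the development sera would correct only for the assay, leaving a possible bias as large as our margin.

We will therefore randomize one batch among yeast product, insect-cell product on its original regimen, and negative controls. All will be immunized concurrently at one facility, bled equally long after the final dose, and assayed together.

The number per group, n, will keep t × s × √(2/n) well below log 2, where s is the between-animal standard deviation of log EC50 and t is Student's critical value. The primary estimate is the geometric mean EC50 ratio between the concurrent vaccine groups. Equivalence requires its whole confidence interval to fall between 0.5 and 2. A nonsignificant difference is insufficient.

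Development sera will never be pooled with the fresh group. Because cohort shifts are poorly characterized, we will use these sera to look for one. Changes from their recorded values will suggest drift or storage damage. Absent such changes, a difference from the fresh insect-cell group will suggest a cohort or lot effect.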